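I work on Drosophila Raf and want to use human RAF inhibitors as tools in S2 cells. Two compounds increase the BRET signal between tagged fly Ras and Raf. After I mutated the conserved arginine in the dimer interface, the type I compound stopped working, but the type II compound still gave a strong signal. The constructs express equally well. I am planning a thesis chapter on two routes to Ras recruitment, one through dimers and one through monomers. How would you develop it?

The customary reading assigns a lost response to dimers and a surviving response to monomers, but it assumes that the mutation removes dimers while leaving drug binding alone. In human BRAF, the corresponding R509H change can cost type I inhibitors several-fold in affinity, while type II inhibitors bind normally and still dimerize it. One mechanism could therefore produce both your results. That knowledge covers few compounds on an engineered domain, so check the fly protein directly.

Put your main effort into affinity. Purify normal and mutant fly kinase domains, attach a europium anti-tag antibody, and compete each compound against a fluorescent ATP-site tracer by time-resolved FRET. Fit the tracer Kd separately for each domain, then use Ki = IC50 / (1 + [tracer]/tracer Kd). Keep protein well below the IC50, since depletion can hide a difference.

Next, follow dimerization of both versions in S2 cells by kinase-domain BRET, covering your recruitment doses.

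For each compound, divide the mutant's Ki, dimerization EC50 and recruitment EC50 by the wild-type values, and inspect raw signal heights too. If affinity drops fivefold, take the titration at least fivefold higher, solubility permitting.

Then judge your two routes. The type I loss supports a dimer route only if binding is intact, or both proteins are demonstrably saturated, and dimers are gone. The type II response supports a monomer route only if it passes those same controls. A recruitment shift much bigger than the affinity shift remains a hint until cellular occupancy is shown to be comparable.

Finally, see whether a dimer-strengthening substitution raises recruitment in untreated cells, and whether potencies for dimerization and recruitment track each other across more inhibitors. Neither establishes necessity. Should every mutant fail a control, the chapter should present the responses and leave the requirement open.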